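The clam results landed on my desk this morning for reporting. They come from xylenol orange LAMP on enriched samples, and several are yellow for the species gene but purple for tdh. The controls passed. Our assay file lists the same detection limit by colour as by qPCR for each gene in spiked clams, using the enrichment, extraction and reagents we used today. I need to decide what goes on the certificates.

I should report tdh as not detected, with no extra testing. Purple can mislead when a primer set amplifies too weakly in food extract to push the pH past the dye's turning point. Neither purified DNA standards nor a yellow species tube would exclude that, so I would confirm negatives for any target that lagged in clams or had never been checked in them. But our file covers each gene in this very food and workflow, and colour matches the reference. The ordinary reading holds, and I will issue the certificates.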